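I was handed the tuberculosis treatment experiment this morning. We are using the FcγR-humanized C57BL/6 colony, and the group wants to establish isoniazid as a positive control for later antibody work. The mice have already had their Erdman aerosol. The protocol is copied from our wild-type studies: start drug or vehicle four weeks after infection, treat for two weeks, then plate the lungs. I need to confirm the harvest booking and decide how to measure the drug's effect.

Can I trust a date borrowed from wild-type mice? I would hesitate if it fell two weeks after infection, when untreated humanized mice can have lower lung counts and leave less room to see a benefit. But my two weeks are counted from the start of treatment. Dosing begins at week four, when the strains are broadly comparable, and harvest falls at week six, well past that early gap. I will keep the booking and compare log10 lung counts between drug and vehicle as usual, reporting the difference with its confidence interval.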